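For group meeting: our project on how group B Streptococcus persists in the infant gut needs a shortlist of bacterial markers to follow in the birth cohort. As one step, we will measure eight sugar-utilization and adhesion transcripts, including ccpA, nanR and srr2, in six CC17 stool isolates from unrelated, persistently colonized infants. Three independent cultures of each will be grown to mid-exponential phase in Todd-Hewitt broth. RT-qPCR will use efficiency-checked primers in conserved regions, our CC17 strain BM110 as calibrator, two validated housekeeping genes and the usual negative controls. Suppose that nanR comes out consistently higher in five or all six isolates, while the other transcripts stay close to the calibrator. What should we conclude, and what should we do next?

Six unrelated isolates agreeing sounds persuasive, but every one of those ratios has the same denominator. If BM110 happens to express little nanR, through a regulatory variant or its history in the laboratory, any ordinary CC17 isolate will look high. CC17 is also a tight clone, so similarity among the six is expected. One unusual calibrator explains the result at least as simply as six strains adapted to persistence.

Could it be technical? Conserved primer sites and checked efficiencies make amplification bias unlikely, and a normalization error should have moved the other seven transcripts too. A difference in growth phase or glucose depletion could affect a sugar regulator, but matched harvests, independent cultures and otherwise steady sugar transcripts argue against that. The difference is probably real, though those controls cannot tell us which side of it is unusual.

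We also have no isolate known to have been cleared, so persistence has never varied in this comparison. Even if BM110 proves typical of reference strains, high nanR might belong to stool isolates generally. Moving straight to knockouts or cohort assays would risk spending months and scarce samples on a quirk of one strain. Nor do the flat transcripts rule those genes out, since rich broth is a poor guide to what the gut induces.

For now we conclude only that nanR is higher in these isolates than in BM110 in broth. Before shortlisting it, we repeat the same assay with several other CC17 strains alongside, ideally four to six from infants who cleared carriage, or otherwise unrelated clinical isolates. If they match our six, BM110 is the outlier and nanR earns no priority. If they sit with BM110, nanR goes forward as a candidate for the cohort to test.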